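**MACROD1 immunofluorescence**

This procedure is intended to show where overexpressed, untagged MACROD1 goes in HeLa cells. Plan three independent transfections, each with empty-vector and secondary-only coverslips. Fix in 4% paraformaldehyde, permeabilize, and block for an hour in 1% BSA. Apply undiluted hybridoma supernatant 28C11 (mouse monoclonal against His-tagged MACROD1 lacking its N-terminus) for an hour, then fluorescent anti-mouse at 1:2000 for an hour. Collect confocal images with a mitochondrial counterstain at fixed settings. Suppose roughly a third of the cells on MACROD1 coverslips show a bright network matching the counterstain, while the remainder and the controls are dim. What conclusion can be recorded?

Bright staining in roughly a third of the cells fits an ordinary transient transfection, with the dim neighbours serving as internal negatives. Dim secondary-only coverslips exclude appreciable secondary binding.

The main alternative is that undiluted supernatant binds something else in mitochondria, or that the counterstain bleeds into the antibody channel. Either would light up mitochondria in nearly all cells, including those on empty-vector coverslips. Those are dim at the same settings, so the bright signal depends on MACROD1 expression.

The expressed protein is untagged, so recognition of the immunogen's His tag cannot explain the signal, and no tag is present to misdirect it. The immunogen's missing N-terminus is no obstacle, because the antibody binds the portion that remains after an N-terminal targeting sequence is removed on import. Dim controls simply mean that endogenous protein gives little signal at these settings.

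With the same pattern across the three transfections, record that overexpressed, untagged MACROD1 localizes predominantly to mitochondria in HeLa cells.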